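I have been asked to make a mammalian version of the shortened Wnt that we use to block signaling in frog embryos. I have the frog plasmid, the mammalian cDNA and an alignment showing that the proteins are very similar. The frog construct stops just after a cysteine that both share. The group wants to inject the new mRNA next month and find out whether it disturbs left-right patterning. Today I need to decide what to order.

My first instinct is to put a stop after the matching cysteine. But that could give me a scarce protein and a feeble inhibitor, even with an entirely native ending. Nor can I simply cut shorter, since ending 12 residues earlier strengthens human WNT11 but weakens frog Wnt11b. The evidence goes no further than that pair, so I need my own comparison.

I will order the aligned endpoint, one about 12 residues earlier and any neighbors we can afford, all without added terminal residues. Sibling embryos will get equal mRNA doses, with full-length ligand and our frog inhibitor as references.

Two measurements will decide. First, I will blot for a shared epitope, divide each band by its loading control and compare with full-length protein. Second, after dorsal injection, I will score pitx2c as left, right, bilateral or absent. For Wnt11, inhibition increases absent expression, whereas excess activity mainly gives bilateral expression. Counting gastrulation defects would confuse the two. I will keep the construct that accumulates well and shifts embryos toward inhibition.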